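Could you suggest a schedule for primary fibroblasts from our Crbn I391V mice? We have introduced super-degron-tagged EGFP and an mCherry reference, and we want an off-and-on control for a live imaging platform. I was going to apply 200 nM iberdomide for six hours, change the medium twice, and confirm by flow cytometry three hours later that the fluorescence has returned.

Reduce the concentration first. Even in wild-type mouse cells, 200 nM falls in the range where fluorescence rebounds at 3 h and sinks by 6 h despite rewashing. There, 10 nM degrades almost as quickly and permits lasting recovery to around 70%. Your humanized cells may be 10–100 times more sensitive, so titrate from 0.1 to 10 nM for six hours. Measure against washed vehicle controls at 0, 3, 6 and 24 h after removal, and adopt the lowest effective dose whose rebound survives both later readings.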